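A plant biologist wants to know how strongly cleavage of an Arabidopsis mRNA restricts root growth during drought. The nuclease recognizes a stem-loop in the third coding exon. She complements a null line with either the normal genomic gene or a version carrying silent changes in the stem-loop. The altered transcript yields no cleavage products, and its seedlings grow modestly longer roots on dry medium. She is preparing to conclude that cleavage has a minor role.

Question 1. Why might her conclusion be premature?

Answer. Silent changes can create a splice acceptor that pairs with an upstream donor and sends transcripts into decay. One route of RNA loss would replace another, weakening rescue despite a complete cleavage block. The evidence comes from a single yeast gene, so she must test whether this happens in her plants.

Question 2. What should she check first?

Answer. She should search the edited region for new acceptor motifs (a pyrimidine followed by adenine and guanine), then sequence RT-PCR products spanning the donor, edit and native acceptors. She should also compare an in-frame deletion of a few loop codons, after verifying that it prevents cleavage and preserves protein function.

Question 3. If the deletion rescues better, how does she settle the matter?

Answer. She disables the donor in the normal, silent and deletion versions, since losing native splicing has its own effects. If this raises silent-allele rescue to the deletion's level but does little alone, added splicing is implicated. Her estimate should come from the allele lacking new junctions.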